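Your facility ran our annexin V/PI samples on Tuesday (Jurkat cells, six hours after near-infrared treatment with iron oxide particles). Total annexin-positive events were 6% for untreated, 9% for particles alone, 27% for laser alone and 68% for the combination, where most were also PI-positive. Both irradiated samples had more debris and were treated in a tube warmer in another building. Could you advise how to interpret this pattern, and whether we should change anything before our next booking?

The pattern suggests particle-enhanced killing, since 68% is well above the roughly 30% expected from independent effects. However, 27% for laser alone is high, and you can't yet separate the laser from the trip and tube warmer. The double-positive cells have lost membrane integrity, but one time point cannot distinguish necrosis from late apoptosis.

Before rebooking, we'd suggest these changes:

- Add sham tubes, with and without particles, that travel and sit in the warmer unirradiated. Handling is our first suspect, and high shams would confirm it. In that case, check the warmer's actual temperature, use HEPES-buffered medium and an insulated carrier, and shorten the time out.
- Measure liquid temperature during irradiation. If shams are healthy, reduce power until laser-only samples match them at 24 hours. Keep them below about 40 °C, though a bulk reading alone doesn't establish safety. If the power was chosen at room temperature, it may be severalfold too high at 37 °C, where cells start closer to heat damage. In that case, retitrate without particles in the warmer from about a tenth of it.
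- Sample at about 2, 6 and 24 hours, in triplicate. An earlier annexin-only population would support apoptosis, which a caspase-3/7 stain could confirm.
- Spin gently at 300 g, stain in calcium-containing binding buffer and run within an hour. Bring unstained, single-stained and cell-free particle controls.

The extra debris probably includes fragmented cells, so your percentages may underestimate death. Counting beads would capture that loss. A trypan blue check on the shams could settle the handling question before you pay for instrument time.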